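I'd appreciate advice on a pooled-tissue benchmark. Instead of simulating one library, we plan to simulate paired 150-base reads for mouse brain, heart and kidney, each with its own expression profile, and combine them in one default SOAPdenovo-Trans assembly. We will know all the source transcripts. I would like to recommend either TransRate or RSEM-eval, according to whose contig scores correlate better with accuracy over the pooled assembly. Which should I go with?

What catches my eye is default SOAPdenovo-Trans on simulated short reads. That combination gives some accurate contigs bottom scores, and including the bottom group puts RSEM-eval behind TransRate, although it leads among the remainder. Pooling tissues gives you no reason to skip checking this, and you will need to measure how large the shift is.

1. Find reciprocal best BLAST hits to the source transcripts, and calculate F-scores from nucleotide precision and recall.
2. Graph each tool's scores against them. As a starting rule, mark TransRate's minimum and any nonpositive RSEM-eval score, then see whether that captures the visible bands.
3. Run the Spearman comparison on the complete assembly and again on the contigs that neither tool marks. This pair of results is what your recommendation rests on.
4. Record the rule and counts, and bootstrap each difference using the same resampled contigs for both tools.

Keep the complete result in the report, since the trimmed one is conditioned on the scores you are evaluating. Recommend one tool outright only if its advantage holds in both. If the winner or margin changes, give both results and explain that the choice turns on the bottom-scored contigs.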